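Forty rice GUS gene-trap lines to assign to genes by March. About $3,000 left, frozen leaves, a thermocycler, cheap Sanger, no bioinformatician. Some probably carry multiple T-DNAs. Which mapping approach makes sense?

Use hiTAIL-PCR and sequence the products directly. Make CTAB DNA and run nested primers from both T-DNA borders, with the innermost about 100 bp inside to allow for truncation. Pilot six lines, then do the rest, sequencing every distinct band. Roughly $1,500 to $2,000 should cover it.

Look for reads that run from T-DNA into rice, and BLAST the flanks at RAP-DB, which needs only a browser. Confirm each with a genomic primer and a border primer. The convincing candidates lie within a gene, with GUS in the same orientation.

Multiple copies often sit in tandem at one locus and give vector-only reads, so try the other border, then inverse or adaptor-ligation PCR. Where there are separate loci, host exon-to-GUS RT-PCR shows which is trapped, provided the gene is expressed in leaves. Keep some tissue frozen for that. Otherwise, check which junction cosegregates with staining in progeny, and sow any seed now.

Reserve about $800 for outsourced whole-genome sequencing of a few stubborn lines, with junction analysis included in the quote.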